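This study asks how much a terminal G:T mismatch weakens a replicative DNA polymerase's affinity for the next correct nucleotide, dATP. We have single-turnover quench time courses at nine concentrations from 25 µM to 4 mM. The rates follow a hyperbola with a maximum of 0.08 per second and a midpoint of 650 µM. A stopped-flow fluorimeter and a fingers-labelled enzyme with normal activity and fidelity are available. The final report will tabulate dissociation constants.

We will measure dATP binding independently and reconcile it with product formation before assigning any affinity. Slow chemistry suggests that the rate midpoint, K½, should equal the net Kd. However, a second, weakly bound nucleotide may accelerate incorporation, raising K½ severalfold to about tenfold while the curve still looks hyperbolic.

1. We will block chemistry with a dideoxy primer, keeping DNA in excess over labelled enzyme. Nonhydrolyzable nucleotides will be avoided because they can be poor mimics.

2. We will titrate dATP at equilibrium from about 1 µM upward, correct for dilution and inner-filter absorption, and fit the net Kd. Its comparison with K½ is the central test.

3. We will record stopped-flow binding from 20 µM to 5 mM at constant free magnesium, fitting kobs = kclose[dATP]/(Kground + [dATP]) + kopen. Kground describes binding before enzyme closure.

4. We will measure release by trapping free dATP with excess unlabelled enzyme on extendable DNA. That rate should match kopen, and Kground/(1 + kclose/kopen) should match the titration.

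5. Because the dideoxy end could itself alter binding, we will repeat the stopped-flow series to completion with the 3′-OH primer, alongside matched quench experiments.

6. We will fit all raw data globally by numerical integration, sharing constants between primers only where the data allow. Extra equilibrated conformations cannot alone separate K½ from the net Kd, so a persistent gap will prompt testing of a nucleotide-activated branch. Every parameter will be checked with confidence contours.

7. We will calculate the flux through any added branch, since it may matter mainly above cellular dATP concentrations.

The table will list ground-state Kd, net Kd and K½ separately, each with its primer. If fluorescence proves unusable, we will report 650 µM only as Km. Evidence for activation rests on fitting for one polymerase and one mismatch, so we will retain the simpler model unless it fails.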